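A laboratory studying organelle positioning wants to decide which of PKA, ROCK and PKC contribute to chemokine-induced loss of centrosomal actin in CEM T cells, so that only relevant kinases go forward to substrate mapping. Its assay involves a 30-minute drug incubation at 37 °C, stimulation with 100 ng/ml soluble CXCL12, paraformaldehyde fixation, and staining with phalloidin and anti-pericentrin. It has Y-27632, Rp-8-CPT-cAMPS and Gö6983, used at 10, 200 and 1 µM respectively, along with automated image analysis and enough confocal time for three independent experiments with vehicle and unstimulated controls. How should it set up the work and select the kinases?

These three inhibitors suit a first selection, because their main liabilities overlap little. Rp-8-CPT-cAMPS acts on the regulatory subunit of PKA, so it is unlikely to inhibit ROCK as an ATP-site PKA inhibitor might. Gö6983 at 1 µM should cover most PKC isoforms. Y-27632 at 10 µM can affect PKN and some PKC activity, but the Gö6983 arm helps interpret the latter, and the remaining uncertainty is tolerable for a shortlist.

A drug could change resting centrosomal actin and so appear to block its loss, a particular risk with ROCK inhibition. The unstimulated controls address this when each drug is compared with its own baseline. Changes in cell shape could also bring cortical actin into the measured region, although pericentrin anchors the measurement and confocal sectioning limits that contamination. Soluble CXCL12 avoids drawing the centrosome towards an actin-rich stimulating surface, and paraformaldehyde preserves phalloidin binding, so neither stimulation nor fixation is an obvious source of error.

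Would each drug still inhibit its target once the chemokine arrives? Rp-8-CPT-cAMPS competes with cAMP, and if CXCL12 acts through PKA, it may well do so by raising cAMP. The antagonist could therefore be outcompeted in exactly the case the screen is meant to detect. The receptor's coupling to Gi does not exclude a brief or local rise, and nothing stated shows that 200 µM would withstand one.

The laboratory should run vehicle and each inhibitor with no chemokine, with 100 ng/ml, and with a roughly fourfold lower dose at which vehicle cells still clearly lose centrosomal actin. Drugs should remain present throughout, and the loss around pericentrin should be calculated against each treatment's own baseline, with experiments as replicates.

A kinase advances if its inhibitor consistently reduces the loss at either dose without emptying the resting pool. Protection only under weaker stimulation would fit competition without proving it. If the analogue fails at both doses, PKA has lower priority but remains unresolved until suppression during stimulation is shown.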